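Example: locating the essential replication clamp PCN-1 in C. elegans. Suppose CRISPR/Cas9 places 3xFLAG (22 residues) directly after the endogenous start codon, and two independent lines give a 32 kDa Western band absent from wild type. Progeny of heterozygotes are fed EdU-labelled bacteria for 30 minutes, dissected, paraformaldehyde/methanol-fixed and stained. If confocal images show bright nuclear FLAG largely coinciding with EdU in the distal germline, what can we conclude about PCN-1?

Let's start with what the antibody sees, which is FLAG, whether or not the protein carrying it works. The 32 kDa band, absent from wild type, supports a full-length fusion. Untagged gonads and a no-EdU sample would readily exclude background staining and bleed-through.

Now let's imagine that the fusion never acts at a replication fork. Would our picture change? Paraformaldehyde fixes soluble nuclear protein as well as clamps loaded on DNA, and roughly half or more of distal germline nuclei are in S phase at any moment. An inactive protein that simply enters those nuclei would still be bright and largely coincide with EdU. That overlap establishes neither loading nor S-phase specificity.

Could just 22 residues inactivate it? Small tags are often tolerated, including on some PCNA proteins. But this clamp must form a ring, be loaded around DNA and bind many partners. Its N-terminus runs straight into the folded structure, and we have attached a highly charged peptide without a linker. Two independent lines don't help, since both carry the same design. Nor does the parents' survival, because they have a wild-type copy. Among their selfed progeny, we expect two-thirds of tag carriers to be heterozygous too. If homozygotes die or fail to develop a germline, every FLAG-positive gonad we dissect will be heterozygous, with untagged PCN-1 supporting the EdU incorporation. Even complete loss of function could therefore give these images.

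So we can conclude that tagged PCN-1 is expressed and accumulates in distal germline nuclei, including replicating ones. We cannot yet say that it functions or reproduces native PCN-1's distribution. We should genotype the progeny and look for the expected quarter of homozygotes as fertile adults with normal broods, following another generation because maternal protein can mask early defects. If they are missing or sterile, we need a different tag position or linker, or an antibody against the native protein.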